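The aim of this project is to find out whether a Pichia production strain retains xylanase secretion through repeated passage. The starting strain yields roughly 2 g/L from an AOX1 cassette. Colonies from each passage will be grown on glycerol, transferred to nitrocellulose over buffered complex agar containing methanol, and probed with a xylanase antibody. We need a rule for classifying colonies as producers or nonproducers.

Colonies will be scored against empty-vector patches on the same washed membrane, and those indistinguishable from them will count as nonproducers. We will not set the cutoff from the starting strain without methanol. At this yield it may stain fully, probably because modest uninduced secretion saturates detection, and good producers would then be scored as background. Since evidence for this behavior is sparse, a separately incubated methanol-free plate will check it. Dark colonies will count only as producers. Claims of undiminished output will require Western blots of serially diluted, density-matched supernatants.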